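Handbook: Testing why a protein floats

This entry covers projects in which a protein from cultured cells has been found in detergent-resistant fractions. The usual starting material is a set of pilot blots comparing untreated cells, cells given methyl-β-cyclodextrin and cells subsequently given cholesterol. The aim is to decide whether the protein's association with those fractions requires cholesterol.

Bands shift when cyclodextrin extracts lipids that support detergent resistance. Mild exposure can lower phosphatidylcholine and sphingolipids while bulk cholesterol seems untouched, yet cholesterol loading can still rescue. Experience elsewhere is mixed, so verify each cell line.

1. Include vehicle, treatment, add-back and time-matched recovery in at least three independent runs, because cells may recover unaided.
2. Pellet postnuclear membranes without detergent at 100,000 × g for an hour. Blot total target and flotillin to detect protein loss.
3. Above all, quantify phosphatidylcholine and sphingolipids alongside cholesterol, because neither rescue nor a cholesterol assay identifies everything removed. Analyze chloroform and methanol extracts by calibrated thin-layer chromatography or mass spectrometry.
4. Calculate 1 − treated/vehicle from lipid per milligram of protein, since percentages distort losses.
5. Measure buoyant/total signal even when cholesterol is unchanged, because displacement can still occur.
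6. Credit cholesterol when it alone falls and add-back normalizes both it and flotation. Otherwise, write "cyclodextrin-sensitive and reversed by cholesterol loading," because compensation remains possible.
7. Reduce cholesterol synthesis separately to test its role without extraction.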